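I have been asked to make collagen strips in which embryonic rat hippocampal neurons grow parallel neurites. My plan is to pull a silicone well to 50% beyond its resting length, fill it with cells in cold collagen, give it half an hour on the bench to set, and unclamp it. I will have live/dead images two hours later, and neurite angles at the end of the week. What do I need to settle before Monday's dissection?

The half hour has to go. With that stretch and that wait, most of these neurons stain as live at two hours, but few reach day 3. My afternoon images would approve a batch that I was about to lose. Unclamping so late also buckles the fibrils and wrinkles the surface.

I can't say whether the harm comes from relaxing a set gel or from sitting out without medium, since that is unresolved. Unclamping at about five minutes limits both. The collagen is still partly liquid then, so its short new fibrils turn into line, and the neurons survive and grow aligned neurites.

Our collagen may gel at its own pace, so I'll image labelled fibrils just before unclamping and again once set. Seeing none beforehand means I'm early, while long ones that buckle mean I'm late.

For survival, I need day 3 live/dead staining and a metabolic assay, against an unstretched gel that waited only five minutes.

On Monday I'll unclamp at about five minutes, give the strips 30 minutes at 37 °C, and then add medium.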